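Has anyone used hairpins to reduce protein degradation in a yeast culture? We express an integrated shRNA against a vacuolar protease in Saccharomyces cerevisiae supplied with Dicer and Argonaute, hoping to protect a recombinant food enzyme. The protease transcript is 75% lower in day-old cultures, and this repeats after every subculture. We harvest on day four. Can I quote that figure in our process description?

Quote it for day one only, since your subcultures were all sampled at the same age. Your yeast lacks an RNA-dependent RNA polymerase for amplifying silencing, so allow for weaker repression later. That same absence may explain why knockdown fades in Schizochytrium even under steady promoters. There, early values are provisionally discounted by the roughly 20% that adding the polymerase regains at 96 h. Yeast needs its own number. Assay three independent transformants at 24, 60 and 96 h, and report 1 − (normalised transformant mRNA/normalised parent mRNA) for each time.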